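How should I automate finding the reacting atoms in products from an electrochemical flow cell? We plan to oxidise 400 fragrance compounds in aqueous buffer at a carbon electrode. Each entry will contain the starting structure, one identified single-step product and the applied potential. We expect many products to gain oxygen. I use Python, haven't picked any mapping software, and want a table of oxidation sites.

Best answer: Your entries describe an open system as though it were closed, since atoms arrive from a source that isn't listed. Software that links before to after may account for an arrival by moving something that actually stayed put.

In your cell, oxygen from the medium could be mistaken for an ester or ketone oxygen already in the molecule. The table would then show reactions at groups that survived intact.

Drug metabolism records have the same gap, and there the choice of tool matters considerably. RXNMapper produces about three times as many partly correct labels as maximum common substructure (MCS) alignment, and fewer exact ones, probably by mapping old atoms into new groups. LocalMapper, also a learned model, equals MCS on exact matches.

That ranking may not hold for your cell, so start with MCS and test it. Hand-label a random subset, run the candidate mappers on it, and count exact, partial and neighbour-only matches separately. Check the partial ones for relocated oxygens, and choose by exact matches before processing all 400.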